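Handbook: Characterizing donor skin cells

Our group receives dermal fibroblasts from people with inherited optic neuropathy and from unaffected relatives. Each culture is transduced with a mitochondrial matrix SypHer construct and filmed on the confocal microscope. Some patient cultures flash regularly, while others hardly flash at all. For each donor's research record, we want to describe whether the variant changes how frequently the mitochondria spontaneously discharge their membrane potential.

1. Build the event list from TMRM, recorded at the same time as SypHer. A flash is only the pH response to a discharge, so a donor whose cells hardly flash may have a normal discharge rate. If just one discharge in ten produces a flash, counting flashes understates activity tenfold.

2. To obtain these movies, begin with 20 nM TMRM at 37°C. Capture the 488 nm SypHer and 561 nm TMRM channels concurrently every second or faster, since flashes peak in about two seconds. Verify good dye loading and probe range for every donor, because poorly polarized mitochondria cannot be scored.

3. Hide SypHer while marking steep TMRM losses that subsequently recover, so that flashes cannot guide selection. Derive the cutoff from baseline noise, as no standard value exists. Treat a network that dims in unison as one event.

4. Reveal SypHer and make sure each marked mitochondrion remained in focus. Label the discharge coupled if the probe brightens beyond noise at the same onset, give or take a frame. Do not match endings, because repolarization can be slower.

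5. Enter each cell's discharges per minute and its coupled discharges divided by total discharges. For cells with none, enter a zero rate and leave the fraction undefined. Accumulate roughly 60–200 events per donor over three or more experiments to cover daily variation.

6. Compare both numbers with the relatives' values. A lower rate suggests altered triggering. A lower fraction means that pH responses were less often detectable, without explaining why or establishing faulty fusion.

7. Look for apoptotic stress, which also lowers the fraction. Where a protein is deficient, re-express it and recalculate both measures to test its role. Recovery may be incomplete.

Other groups report mixed findings, and this may not transfer to every primary culture. Before interpreting patients, check that untreated cells from relatives flash during roughly 90% or more of their discharges.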